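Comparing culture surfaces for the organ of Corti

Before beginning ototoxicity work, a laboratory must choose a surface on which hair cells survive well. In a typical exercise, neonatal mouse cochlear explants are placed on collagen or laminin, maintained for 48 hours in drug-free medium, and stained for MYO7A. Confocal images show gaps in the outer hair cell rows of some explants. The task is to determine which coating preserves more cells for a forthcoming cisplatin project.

Ordinary MYO7A counting answers this question. It misleads after about a day of high-dose cisplatin, which can leave intact hair cells almost unstained, probably by halting protein synthesis. Survival must then be judged from phalloidin and nuclei. These explants have received no drug, so that cause is absent and the gaps can be read as missing cells.

With the coating concealed from the scorer, count MYO7A-positive inner and outer hair cells per 100 μm at matched positions. Average the fields within each explant, and choose the surface that consistently retains more cells.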